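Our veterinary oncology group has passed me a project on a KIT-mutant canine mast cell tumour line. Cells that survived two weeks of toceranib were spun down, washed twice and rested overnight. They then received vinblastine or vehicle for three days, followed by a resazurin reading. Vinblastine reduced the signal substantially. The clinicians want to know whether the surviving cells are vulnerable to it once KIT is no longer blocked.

The question assumes that KIT came back on, but all I know is that the medium was changed. A kinase can stay suppressed after washing, as ALK can after alectinib. I do not know whether toceranib behaves that way in dog cells, so I have to measure it. If it does, both the vinblastine wells and their controls may have been inhibited throughout.

I will reproduce the spins and washes, then take lysates immediately, at vinblastine addition, at the resazurin reading and on days 3, 7 and 15. With antibodies validated for canine KIT, I will obtain r, the phospho/total ratio, and calculate recovery as (r_washed − r_on-drug)/(r_parental − r_on-drug). Downstream ERK will not settle this, since other receptors can drive it.

If KIT is active at dosing and readout, the existing experiment answers the clinicians. Otherwise, I will repeat it at the first recovered time point, with and without toceranib, taking starting counts and retesting toceranib tolerance. Should tolerance and vinblastine sensitivity both have waned by then, I will have to report the question as unresolved.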